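A molecule looks scarce whenever something covers the spot by which it's detected. Today's reading gave me an example. Amyloid-beta can form abundant fibrils in a non-ionic amphipol while the reporter dye hardly brightens, possibly because the polymer coats them. The polymer looks like an inhibitor until someone uses an electron microscope.

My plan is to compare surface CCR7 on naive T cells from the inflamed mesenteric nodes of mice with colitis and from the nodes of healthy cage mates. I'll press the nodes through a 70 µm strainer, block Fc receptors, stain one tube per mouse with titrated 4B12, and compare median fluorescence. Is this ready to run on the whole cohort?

The condition I'm studying may also change what clings to my target. That would bias every replicate alike, so consistency wouldn't warn me. If inflamed nodes supply more chemokine, it is my polymer and 4B12 is my dye, and I'd credit colitis with removing receptors that were still there.

So the plan needs a second tube. Bound CCL19 in particular can conceal surface CCR7 from this clone, though the mixed experience of other labs means I must check rather than assume. Before staining, each mouse's cold cells will get either a mock wash or ice-cold 0.2 M acetic acid with 0.5 M NaCl, piloted at 15–60 seconds, followed by prompt neutralization and two washes. Recovery in the colitis group would suggest occupancy. If the gap closes because the healthy cells fade, I'll suspect acid damage.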